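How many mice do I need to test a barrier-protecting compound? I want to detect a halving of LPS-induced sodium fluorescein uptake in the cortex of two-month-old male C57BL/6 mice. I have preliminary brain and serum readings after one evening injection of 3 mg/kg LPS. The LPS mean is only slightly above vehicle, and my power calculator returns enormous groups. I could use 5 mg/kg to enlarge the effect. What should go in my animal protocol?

**Best answer:** Fix the induction before calculating numbers, because your compound currently has almost no leak to prevent. Going to 5 mg/kg may add leak only at the cost of deaths. If the compound also affects survival, you would then compare differently selected groups.

Request a small pilot using 2 mg/kg LPS intraperitoneally at ZT13, one hour after lights-off on a 12:12 cycle, repeated at ZT13 the next day. That schedule tends to give reproducible leak with very little mortality. It has not been established everywhere, and other labs report mixed outcomes, so include matched vehicle mice and track weight, humane endpoints and survival.

Twenty-four hours after dose two, inject 100 µL of 100 mg/mL fluorescein subcutaneously. Wait 45 minutes, anesthetize, collect serum and perfuse. Express uptake as tissue fluorescein per gram divided by serum fluorescein per microliter.

If the groups separate, let Δ be half their mean difference and s the LPS group's standard deviation. You need roughly 16s²/Δ² mice per group for 80% power at a two-sided 5% significance level. Keep the same LPS lot afterward.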